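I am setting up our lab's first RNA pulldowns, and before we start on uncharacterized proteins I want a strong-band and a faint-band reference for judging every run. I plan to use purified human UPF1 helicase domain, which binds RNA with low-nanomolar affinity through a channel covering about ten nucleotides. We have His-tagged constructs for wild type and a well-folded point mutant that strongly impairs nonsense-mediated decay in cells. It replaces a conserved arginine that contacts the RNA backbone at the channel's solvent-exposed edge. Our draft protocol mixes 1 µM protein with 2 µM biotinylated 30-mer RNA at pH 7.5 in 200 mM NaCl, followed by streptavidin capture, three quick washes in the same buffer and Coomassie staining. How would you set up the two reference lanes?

The obvious pairing is wild type for the strong band and mutant for the faint one, but that requires the mutant to leave less protein on the beads.

Its cellular defect does not establish this. Decay also requires ATP-driven translocation and remodeling, which can fail while RNA binding persists. Losing one contact at the exposed edge of a ten-nucleotide channel leaves most of the interface intact, and the protein is well folded.

The mixture also hides affinity differences. Even with all protein bound, free RNA is 2 − 1 = 1 µM. For an illustrative dissociation constant of 5 nM, occupancy is about 1000/(1000 + 5), or 99.5%. A twentyfold weaker mutant, at 100 nM, still reaches about 1000/(1000 + 100), or 91%.

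Washing in 200 mM NaCl could separate them if the mutant dissociates quickly. However, the washes are brief, released protein can rebind neighboring RNA on the beads, and no off-rate is known. The mutant could easily look like wild type, although pulldown results for such single-contact mutants vary from lab to lab.

A dependable faint band is better made by limiting how much complex can be captured. Unbiotinylated RNA of the same sequence binds protein equally well but carries it away in the supernatant, while leaving total protein and RNA unchanged.

Use wild type for both lanes. Run the strong reference as drafted, with enough beads to capture all the RNA. For the faint reference, premix 0.4 µM biotinylated RNA with 1.6 µM unbiotinylated RNA before adding protein, giving an expected 0.4/2 = 20% of the strong signal. A clear, reproducible difference is very likely, although absolute intensity depends on recovery. In the first run, include a no-RNA lane to confirm that the faint band is visible above protein sticking to the beads, then fix the ratio for later runs.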